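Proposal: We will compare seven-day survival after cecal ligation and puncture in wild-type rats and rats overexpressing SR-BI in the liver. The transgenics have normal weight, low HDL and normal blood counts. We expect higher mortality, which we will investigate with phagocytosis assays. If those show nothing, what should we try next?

Review: Your construct makes one organ a heavy consumer of something that circulates. Other users can then run short without expressing the transgene, and assays on isolated immune cells may miss this. Rodent adrenals draw cholesterol from HDL, so extra deaths could be hormonal, and more immune assays would prolong the wrong search.

In mice, liver-directed SR-BI overexpression can nearly empty resting adrenal lipid stores, probably by diverting their supply, and blunt corticosterone during sepsis. In rats this is only a suspicion. Test it by staining adrenal cryosections with Oil Red O at baseline and 24 hours, and comparing septic corticosterone between genotypes.

Before attributing deaths to immunity, repeat the survival study with steroid and vehicle arms in both genotypes. Pilot rat doses of methylprednisolone plus fludrocortisone, starting immediately after surgery and continuing at half dose for four days. Steroids can close a gap by harming controls, so count it as rescue only if treated transgenics outlive transgenics given vehicle.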